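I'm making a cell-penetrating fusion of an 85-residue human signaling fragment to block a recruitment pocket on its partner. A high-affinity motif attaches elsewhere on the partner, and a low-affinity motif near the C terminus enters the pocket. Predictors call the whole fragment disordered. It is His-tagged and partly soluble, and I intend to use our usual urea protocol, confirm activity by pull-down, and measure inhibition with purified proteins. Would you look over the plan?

Use the soluble fraction and leave out the urea. Your fragment may have local structure that allows simultaneous binding, and removing denaturant may not repair it. A pull-down would still succeed through the anchor even if most pocket blocking were lost.

Lyse cold with lysozyme in 50 mM phosphate at pH 8, 300 mM NaCl and 10 mM imidazole. Wash the nickel resin with 20 mM imidazole and elute with 250 mM in the same buffer. Avoid heat and guanidine as well. Treat an anchor mutant and a weak-motif deletion identically.

Make competition against a fluorescent pocket-specific probe your activity test, measuring probe affinity for each partner batch. Replace the pull-down with a wash-free affinity measurement. Look for a competition constant approaching the overall dissociation constant, and for weaker binding after deletion.

If yield forces you into urea, confirm intact mass and require competition matching a small native batch. The evidence comes from one protein pair, so yours may pass. Any refolding by cellular chaperones would be unavailable in your purified assay.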